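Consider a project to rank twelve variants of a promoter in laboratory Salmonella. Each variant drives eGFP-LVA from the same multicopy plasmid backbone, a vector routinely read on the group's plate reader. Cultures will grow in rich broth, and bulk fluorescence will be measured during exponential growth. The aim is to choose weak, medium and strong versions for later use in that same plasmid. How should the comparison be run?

The suitability of a degradation tag depends on where the reporter is carried. In one Salmonella strain at least, LVA and AAV tags make a single chromosomal reporter undetectable by plate reader. Experience differs from lab to lab, so chromosomal work should begin with the slower ASV tag and a local comparison of untagged, ASV and AAV versions.

In this project, every construct is on a plasmid and will stay there. Tagged plasmid reporters are dimmer than untagged ones but remain measurable. All the variants also share one protein, tag and backbone, so the ordinary procedure applies.

1. Start three independent cultures of each variant from separate colonies, with antibiotic to maintain the plasmid. Include cells carrying the empty vector and the parent promoter as a reference.
2. Dilute the overnight cultures 1:100 into fresh broth. Spread the replicates across the plate, and fill several wells with medium alone.
3. Incubate with shaking at 37 °C, reading OD600 and green fluorescence every 10 minutes. Use one gain setting, chosen so that the brightest variant does not saturate the detector.
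4. Subtract the medium blanks from both measurements, and choose an OD600 window in which every culture is growing exponentially.
5. Within that window, divide fluorescence by OD600. Subtract the corresponding value for the empty vector to remove the cells' own fluorescence.
6. Divide each corrected value by that of the parent promoter, and report the mean and spread of the three cultures.
7. Compare the growth curves, and note any variant that slows growth, since growth rate affects how much protein accumulates.

The resulting ranking describes expression from this backbone, which is exactly what the project needs. Keep eGFP-LVA, and select three well-separated variants as the weak, medium and strong promoters.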